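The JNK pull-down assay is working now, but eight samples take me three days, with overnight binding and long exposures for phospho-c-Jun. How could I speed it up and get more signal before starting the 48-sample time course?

I'd shorten the binding to two hours and run the samples in parallel batches. Assuming you use GST-c-Jun beads followed by an on-bead kinase reaction, that should get you from lysate to primary antibody in one day, with imaging the next morning.

Keep the lysate concentrated to help binding, about 250 to 500 µg in 250 to 500 µL, and rotate it at 4°C with 2 to 5 µg of GST-c-Jun. Include beta-glycerophosphate and fresh vanadate, since JNK needs both threonine and tyrosine phosphorylation. Wash twice in lysis buffer and twice in kinase buffer, then react for 30 minutes at 30°C with 10 mM magnesium chloride and 200 µM ATP from a fresh aliquot.

The easiest signal gain is probably in detection. Use a high-sensitivity ECL substrate, dilute the phospho-c-Jun antibody in 5% BSA, and keep the reaction to about 25 µL so you can load most of it. If bands remain weak, double the lysate or extend the reaction to 45 minutes, checking that signal still scales with input.

Before committing, compare two-hour and overnight binding at two lysate amounts, using untreated cells and cells given anisomycin for 30 minutes. Strong anisomycin bands would suggest that your own stimulus is simply modest. If overnight binding is clearly better, keep it and try a two-hour primary incubation at room temperature instead.

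For the time course, snap-freeze aliquots of cleared lysate and process two batches of 24, keeping each replicate series together. Stagger reaction starts and stops, and put a common positive sample on every gel. A Ponceau stain of the GST-c-Jun band will reveal uneven bead loss.

If you only need the timing of activation, blot the lysates directly for phospho-JNK, phospho-c-Jun and their totals, and reserve the pull-down for a few key points.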